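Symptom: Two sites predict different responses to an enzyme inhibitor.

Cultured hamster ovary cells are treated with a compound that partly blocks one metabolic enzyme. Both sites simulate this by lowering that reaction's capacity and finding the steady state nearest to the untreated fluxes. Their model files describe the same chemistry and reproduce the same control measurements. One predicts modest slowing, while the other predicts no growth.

Most people first tighten solver tolerances or switch between linear and quadratic MOMA. Neither helps if the files write reactions at different scales. Multiplying coefficients by θ divides the flux by θ, changing its weight in any plain sum over fluxes. This affects inhibition just as it affects deletion.

Remedy: Replace the objective at both sites with a turnover distance, which is unaffected by θ.

1. Separate reversible reactions into two nonnegative fluxes, including in the untreated reference w.
2. Calculate production of every intracellular metabolite, including cofactors, as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ.
3. Minimize Σₘ|tₘ(v) − tₘ(w)|, enforcing Sv = 0 and all bounds, including the inhibited capacity.
4. At that optimum, resolve ties with Σ|vᵢ − wᵢ|/|wᵢ|, omitting terms with wᵢ = 0, and read the biomass flux.

If disagreement persists: Confirm that bounds and references match after converting scales. Check whether the optimum permits a range of growth rates, and whether any reaction runs in both directions simultaneously. Agreement does not establish accuracy, for which evidence is sparse, so measure growth in treated cultures.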